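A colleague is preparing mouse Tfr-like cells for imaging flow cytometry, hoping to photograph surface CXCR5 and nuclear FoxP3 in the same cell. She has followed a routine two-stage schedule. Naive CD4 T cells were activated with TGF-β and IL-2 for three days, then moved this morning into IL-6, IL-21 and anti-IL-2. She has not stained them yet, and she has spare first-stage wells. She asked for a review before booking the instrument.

The second stage is likely to remove the FoxP3 she wants to photograph. IL-6 with IL-21 erodes culture-induced FoxP3, and neutralising IL-2 withdraws its support, so most CXCR5+ cells will probably be FoxP3-negative. Tregs sorted from immunised mice tolerate those cytokines alongside TGF-β, but hers were induced in a dish. Her first stage also works against her, because added IL-2 holds CXCR5 down.

TGF-β can induce both proteins, with the cells providing a suitable amount of IL-2 themselves. She should restart as follows.

1. Coat a flat-bottom 96-well plate with anti-CD3 and anti-CD28, each at 2 µg/mL.
2. Dispense 4×10⁴ naive cells per well in 200 µL complete RPMI. Use more wells for more cells, since crowding probably changes IL-2 levels.
3. At seeding, add only TGF-β, anti-IFN-γ and anti-IL-4. Begin titration at 5 ng/mL TGF-β and 10 µg/mL of each antibody. Supplying TGF-β a day late forfeits nearly all the CXCR5.
4. Anchor the gates with separate controls that lack TGF-β, receive IL-2, or receive IL-6 plus IL-21.
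5. Leave the cells in their wells for 3.5 days. FoxP3 comes up first, so earlier images will understate the yield.
6. Stain surface CXCR5, then fix, permeabilise and stain FoxP3. Around 40% double-positives is a reasonable expectation, although it comes from a single laboratory and her pilot must confirm it.
7. Verify high Bcl6 and PD-1, low CD25, and the presence of GITR and c-Maf. Test live sorted cells for suppression of Tfh-driven IgG1 switching.

Too many cells with FoxP3 alone would suggest excess IL-2 or late TGF-β. Too many with CXCR5 alone would suggest insufficient IL-2.

Her spare first-stage Tregs are still useful. They can gain CXCR5 if she washes them and replates them with just TGF-β and the antibodies against IFN-γ and IL-4.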